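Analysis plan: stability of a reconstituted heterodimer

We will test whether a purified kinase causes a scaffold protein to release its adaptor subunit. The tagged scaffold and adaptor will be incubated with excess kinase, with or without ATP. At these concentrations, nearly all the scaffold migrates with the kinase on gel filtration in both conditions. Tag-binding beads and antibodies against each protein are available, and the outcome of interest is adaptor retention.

We will capture the scaffold by its tag and compare adaptor/scaffold ratios with and without ATP, after subtracting background binding to the beads. Subunit capture can conceal remodeling when only a small share of complexes carries the kinase, in which case the kinase should be the bait. Here almost every scaffold carries it. The expected decrease, which is the bound fraction times the proportion losing adaptor, will therefore appear at virtually full size. Capturing the kinase would sample the same population, so the ordinary scaffold pulldown is sufficient.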